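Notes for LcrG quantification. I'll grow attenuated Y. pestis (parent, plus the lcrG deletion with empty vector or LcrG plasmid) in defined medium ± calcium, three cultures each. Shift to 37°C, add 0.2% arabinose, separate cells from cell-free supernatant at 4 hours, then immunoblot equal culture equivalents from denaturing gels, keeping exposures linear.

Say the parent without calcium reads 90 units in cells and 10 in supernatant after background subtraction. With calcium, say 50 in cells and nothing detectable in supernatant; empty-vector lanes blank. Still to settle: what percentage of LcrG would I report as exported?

Let's put both fractions on one scale. We loaded equal culture equivalents and kept exposures linear, so we can add them: 90 plus 10 gives 100 units without calcium. The blank empty-vector lanes support the band being LcrG.

Could lysis supply those 10 units? We would need roughly a tenth of the cells to spill their contents. The same leakage with calcium would put about 5 or 6 units in the supernatant beside the 50 in cells, yet we see nothing. Provided 10 units is comfortably above our detection limit, general leakage doesn't fit.

We would therefore need substantial lysis specifically without calcium. Low calcium at 37°C restricts growth, but that arrest ordinarily leaves cells intact over four hours, and it is exactly the condition that switches on type III secretion. Export is the likelier source. Reprobing for a cytoplasmic protein would check this directly, but these numbers give us no reason to subtract anything.

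We report 10/(90 + 10), or about 10% of recovered LcrG exported by the parent without calcium at four hours. With calcium, we report no detectable export.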